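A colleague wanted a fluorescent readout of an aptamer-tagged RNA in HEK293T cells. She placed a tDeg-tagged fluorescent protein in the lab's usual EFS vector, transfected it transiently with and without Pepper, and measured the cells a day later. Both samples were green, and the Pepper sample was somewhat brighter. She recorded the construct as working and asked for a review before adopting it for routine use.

Replace EFS with UbC, and build a miniCMV version alongside it. This reporter stays dark only while the cell destroys unbound protein as fast as it is made. EFS is milder than full CMV, yet it can apparently exceed that capacity in transiently transfected HEK293T cells. Her green control is the warning.

She should expect around twofold activation from EFS and around tenfold from UbC. Going weaker eventually costs signal, which leaves miniCMV near sixfold.

For each version, she should keep Pepper expression comparable and divide the mean cytometry fluorescence with Pepper by the mean without it. Her record should say whether autofluorescence was subtracted, since that raises the ratio. The construct to keep has the best ratio among those with an almost dark control and enough signal. An untagged reporter under the same promoter will show whether the degron works.

These expectations rest on narrow evidence with a four-copy reporter, and the overload is inferred, so her own comparison at her intended readout time should decide.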